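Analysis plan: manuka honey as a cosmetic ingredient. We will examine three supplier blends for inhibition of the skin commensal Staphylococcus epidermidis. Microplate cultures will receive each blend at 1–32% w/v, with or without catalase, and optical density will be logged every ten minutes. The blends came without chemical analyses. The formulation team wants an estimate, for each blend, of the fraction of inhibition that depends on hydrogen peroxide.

Run methylglyoxal (MGO) controls with and without catalase before assigning any rescue to peroxide. Manuka contains MGO, whose inhibition catalase can also weaken, so the honey pairs alone may exaggerate the peroxide fraction. As contents are unknown, we will bracket them using artificial honey at 200, 600 and 1,500 mg/kg, diluted like the blends. Untreated, catalase-only and sugar-only wells will be included.

The outcome will be growth delay over 24 hours, because sub-inhibitory doses chiefly prolong lag and leave final density little changed. Delay is the time to 10% of the untreated maximum blank-corrected OD, minus that time in broth with matching catalase treatment. Wells that never cross will be listed as over 24 hours and not subtracted.

For each dose, we will compute catalase's reduction in delay for the blend (P) and each MGO level (R). We will report the range (P − R)/D to P/D across the bracket, with D the blend's enzyme-free delay. Claiming a peroxide contribution requires P to exceed R beyond replicate error. Because this adjustment lacks validation, direct peroxide measurements will accompany it.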